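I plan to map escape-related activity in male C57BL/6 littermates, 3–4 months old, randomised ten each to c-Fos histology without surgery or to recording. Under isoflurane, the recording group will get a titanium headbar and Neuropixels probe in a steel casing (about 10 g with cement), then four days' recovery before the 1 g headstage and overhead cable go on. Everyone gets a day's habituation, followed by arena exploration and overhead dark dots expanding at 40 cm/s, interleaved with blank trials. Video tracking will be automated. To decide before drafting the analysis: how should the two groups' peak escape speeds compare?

Randomised littermates facing the same looming stimulus would ordinarily be expected to reach similar peak escape speeds.

The implant's weight could undo that. A male of this age weighs roughly 25–30 g, so 11 g of casing, cement and headstage is around 40% of body weight, all on the head. Typical mouse implants weigh roughly 3–4 g. Only the recording group carries this load, and a sprint demands just the acceleration and head control that it impairs. Four days' recovery and one of habituation cannot compensate, and an ordinary overhead cable does not support the weight. Blank trials will not correct for it either.

The recording group should therefore be clearly slower, probably with less exploration, and some mice may struggle to lift their heads or feed. Their recordings could not be assumed to represent the escapes behind the c-Fos map. Do not implant this design. Reduce the whole assembly to about 3 g, allow at least a week's recovery, and confirm normal running in a small tethered pilot first.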